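The brain's fluid-filled ventricles often enlarge with age. This may both dilute spinal fluid proteins and contaminate MRI measurements of white matter with fluid, making people with low protein levels seem to have more tissue damage. In general, when a second trait feeds a measurement, groups differing in that trait appear to differ in the property of interest.

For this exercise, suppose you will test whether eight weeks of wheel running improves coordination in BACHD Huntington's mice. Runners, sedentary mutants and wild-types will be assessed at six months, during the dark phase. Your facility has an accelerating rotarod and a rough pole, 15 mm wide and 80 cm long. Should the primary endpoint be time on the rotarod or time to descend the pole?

The solution begins with noticing that a descent can be shortened by things other than skill, which will favour whichever group has them. Descent time corresponds to the MRI reading, and sliding or poor braking, both unproven explanations, to ventricle size. If running restored control, the runners might take longer, and you would call a benefit harmful.

The analogy cannot supply the direction, which depends on model, age and task. BACHD mice can descend faster than wild-types from 2 to 12 months despite rotarod deficits, although other laboratories' results are mixed. Choose the rotarod, but also compare mice of similar weight, since running may slim them and lighter mice tend to stay on longer. If you keep the pole as a secondary measure, pilot it locally, count slides and falls beside the times, and define rescue as movement toward wild-type values, even if that means slowing down.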